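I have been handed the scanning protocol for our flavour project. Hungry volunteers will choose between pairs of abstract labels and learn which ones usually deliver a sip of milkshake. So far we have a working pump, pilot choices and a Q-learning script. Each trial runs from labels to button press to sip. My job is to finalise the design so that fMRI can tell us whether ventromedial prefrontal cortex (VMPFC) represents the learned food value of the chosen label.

What else grows as a label's value, Qc, grows? People become surer of their choice, and VMPFC activity follows confidence too. Our draft never measures it, so Qc would collect the credit for both. Speed and accuracy won't stand in, because confidence can differ at equal performance.

So the essential change is a question on every trial, before the sip: how likely is it, from 50% to 100%, that you picked the better label? I'll randomise the cursor's start and reward honest answers.

I also need a learning model that reproduces the learning curves, or noisy values will hand confidence an unfair win.

After the conventional analysis, I'll put Qc and confidence on the same cue regressor in one GLM, with serial orthogonalisation off. I'll z-score both within participant and run so their coefficients are comparable. In an independent VMPFC mask, I'll test each against zero and compare them with a paired t-test, checking their correlation because heavy overlap blurs both.

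I can claim food value beyond confidence only if Qc survives. If it doesn't, both signals might still coexist.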